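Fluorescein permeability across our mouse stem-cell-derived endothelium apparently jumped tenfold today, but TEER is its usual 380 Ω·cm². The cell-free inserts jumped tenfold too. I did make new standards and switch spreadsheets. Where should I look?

Look at the spreadsheet and standards. A tenfold jump in cell-free inserts too, with normal TEER, means your barrier is almost certainly fine.

Paste an old run's raw readings and standards into the new spreadsheet. If the result rises tenfold, check dilution factors, donor concentration and units, especially mm versus cm in the permeability.

If it calculates correctly, compare the raw fluorescence of old and new standards at the same gain. Standards ten times too dilute would inflate receiver concentrations tenfold, which carries through if you use the nominal donor concentration. Remake them and reread. If they match, check whether the dosing solution was too concentrated.

You can probably rescue today's run by recalculating. In future, read diluted donor solution on every plate so that calibration errors cancel.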